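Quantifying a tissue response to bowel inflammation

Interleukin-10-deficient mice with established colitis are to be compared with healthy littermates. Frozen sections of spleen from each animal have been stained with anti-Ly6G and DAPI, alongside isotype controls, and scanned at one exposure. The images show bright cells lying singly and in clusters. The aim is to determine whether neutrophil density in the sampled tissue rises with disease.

Set one Ly6G threshold with the help of the control sections, and use it to count positive nucleated cells in every animal. These cells can be reported as neutrophils in the usual way.

That reading would be unsafe in sections of mouse distal colon, where absorptive epithelial cells express Ly6G even without inflammation. Counting there needs an independent neutrophil marker and exclusion of epithelium. The present sections come from spleen, which contains no colonocytes whatever the condition of the bowel, so the existing stain is adequate.

Code the slides to conceal the groups. Analyse whole sections or systematically spaced fields, since neutrophils lie mainly in red pulp and choosing bright regions would bias the estimate. Omit folds and torn edges. Use DAPI to separate touching cells, and inspect a subset for ring-shaped or lobed nuclei.

Calculate density as the number of positive cells divided by the tissue area examined. Pool the fields to give one value per mouse, and compare those values between the colitic animals and their littermates.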